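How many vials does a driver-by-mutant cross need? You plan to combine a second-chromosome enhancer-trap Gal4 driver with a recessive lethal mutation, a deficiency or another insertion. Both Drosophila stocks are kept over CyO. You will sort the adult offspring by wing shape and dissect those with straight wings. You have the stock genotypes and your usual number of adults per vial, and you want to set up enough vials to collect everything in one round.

The usual calculation says that one third of the adults will have straight wings, because CyO homozygotes die. It assumes that the driver is neutral, but an enhancer trap is an insertion, and its chromosome can behave as a mutant.

For example, 109-30-Gal4 lies in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. Crossing those balanced stocks gives few or no straight-winged adults. The failure has been reported only briefly, so occasional survivors remain possible. Other pairs need their own check, as follows.

1. Look up the driver's host gene, which its name may not reveal, and see whether the partner chromosome affects that gene.
2. If the site is unknown, you can map it by splinkerette PCR. Digest genomic DNA with BstYI, ligate adaptors, run two rounds of PCR and sequence the product. Matching expression from an independent Gal4 insertion in the gene supports the assignment.
3. Make a small cross of driver/CyO to mutant/CyO and count both wing classes. This step matters most, because it measures the survival on which your yield depends.
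4. Score enough adults for an absence to mean something. With full viability, the chance of finding no straight wings among n adults is (2/3)^n.
5. Examine any straight-winged flies, since normal numbers do not prove normal health or fertility.

Consider also whether you need both chromosomes in one fly. Expression patterns can be compared by crossing each driver separately to a reporter. For loss of function, a workable route is RNAi restricted with temperature-sensitive Gal80 or to marked clones, with the same driver in the controls.

For 109-30-Gal4 over sick^NP0608, plan on about zero and change the design. For another pair, use the usual yield if about a third have straight wings. If clearly fewer do and they are healthy, calculate vials from the observed fraction. If none do, redesign before adding vials.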